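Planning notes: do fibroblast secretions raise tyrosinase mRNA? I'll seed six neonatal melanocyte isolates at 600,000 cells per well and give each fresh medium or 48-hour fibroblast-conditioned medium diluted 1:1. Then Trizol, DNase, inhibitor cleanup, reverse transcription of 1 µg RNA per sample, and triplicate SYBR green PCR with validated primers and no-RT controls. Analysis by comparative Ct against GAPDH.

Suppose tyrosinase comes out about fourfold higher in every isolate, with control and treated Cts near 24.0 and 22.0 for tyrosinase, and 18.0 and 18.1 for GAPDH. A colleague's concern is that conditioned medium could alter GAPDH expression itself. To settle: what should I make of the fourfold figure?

My Ct values reflect how much of each cDNA enters the reaction. Validated primers, DNase and clean no-RT controls make primer artefacts or genomic DNA unlikely sources of a two-cycle shift.

Could GAPDH be creating the result? Conditioned medium can alter metabolism, so the concern is reasonable. But if tyrosinase were unchanged, GAPDH would have to fall fourfold, and with equal RNA input I would see tyrosinase stay near 24 while GAPDH rose to about 20. Instead, GAPDH moves by 0.1 cycle, roughly 7%, and tyrosinase itself comes up two cycles earlier. To hide a real GAPDH fall, every treated sample would need about fourfold greater input or reverse transcription efficiency, almost exactly cancelling it. That is implausible with 1 µg of cleaned RNA across six isolates.

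I would accept the figure. The ΔCt goes from 6.0 to 3.9, giving a ΔΔCt of −2.1 and about a 4.3-fold increase, compared with 4.0-fold against RNA input alone. Fibroblast-conditioned medium raises tyrosinase mRNA about fourfold relative to fresh medium, and a change in GAPDH does not explain it.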